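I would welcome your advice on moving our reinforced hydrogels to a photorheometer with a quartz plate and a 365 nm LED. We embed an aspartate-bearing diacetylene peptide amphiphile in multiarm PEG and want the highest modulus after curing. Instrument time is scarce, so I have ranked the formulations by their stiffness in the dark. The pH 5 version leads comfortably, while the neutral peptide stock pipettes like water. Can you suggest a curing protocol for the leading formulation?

Please reopen the choice of pH first, because stiffness in the dark does not identify the best cured gel. Protonating carboxylates encourages assembly, yet it can leave less polymer after exposure. The likely explanation is that diacetylenes react only in a particular packing arrangement. Your watery stock may already hold long, suitably packed fibers.

1. Before booking the rheometer, dissolve the peptide at about 5 mM with no added salt. Make pH 7 your reference and bracket it with pH 5 and 9. Include variants with one more and one fewer charged residue if you have them.
2. Expose each under the LED you will use for curing, collecting spectra between 30 seconds and an hour.
3. Rank the samples by absorbance integrated over 400 to 700 nm, then narrow the pH around the leader. A high ratio of 640 nm to 530 nm absorbance signals ordered, blue polymer. Both readings are relative and give no percent conversion.
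4. Bring the peptide, PEG and cross-linker separately to that pH. Start with 50 mM amphiphile in 10% multiarm PEG. Try a positively charged linker, since a charge opposite to the fibers can raise stiffness severalfold.
5. Add the linker last, load the plate, and let the matrix set. Cover the exposed edge with mineral oil.
6. Record the storage modulus at 0.1% strain and 1 Hz before, during and after exposure. Give every sample the time that the slowest needs to plateau. An intense source may take around 45 minutes, but establish this for your LED.
7. Run a nonpolymerizing control, which should barely change. A well-chosen formulation can stiffen by tens of times.
8. Remeasure after a day in your working buffer, as saline can remove much of the stiffness.

Support for the neutral starting point is thin and may not carry over to your aspartate peptide. Let the screen decide, and redo it whenever the sequence, salts or light source change.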